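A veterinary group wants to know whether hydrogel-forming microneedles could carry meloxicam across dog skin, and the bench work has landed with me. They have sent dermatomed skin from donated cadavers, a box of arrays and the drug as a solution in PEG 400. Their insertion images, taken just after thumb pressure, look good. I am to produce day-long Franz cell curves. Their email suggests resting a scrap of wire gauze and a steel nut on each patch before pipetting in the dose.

I should clamp a stiff, open steel grid into each cell, over a thin spacer, and add the dose last. Gauze and a nut merely rest there, so a patch that looks well inserted can still work free. With almost no swelling in PEG 400, needles that lose contact with tissue water never open a route for the drug. I could end up blaming dog skin for an empty receiver.

From the bottom, my stack will be receiver, skin, a 0.5 mm ring surrounding the array, grid and donor. The ring gives the gel space to expand. I'll order grids 28 mm across and 0.5 mm thick, with about 60 mm² open in the middle. Each array gets a 30-second press with wax behind the skin, then I'll build the stack, tighten the clamp, pipette in about 1 mL and seal.

Those dimensions have only slender support, none of it canine. A trial assembly left overnight will tell me whether these needles stay buried and swell, and I'll adjust the ring if they don't.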